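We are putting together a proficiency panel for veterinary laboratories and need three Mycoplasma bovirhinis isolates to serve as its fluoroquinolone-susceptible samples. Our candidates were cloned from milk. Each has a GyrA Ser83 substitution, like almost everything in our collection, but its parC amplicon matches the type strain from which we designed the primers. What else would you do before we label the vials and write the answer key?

This species often carries two versions of parC. The divergent one, parC′, is common in Japanese isolates, escapes type-strain primers, and is frequently the only one substituted at Ser80. Your candidates could thus have low susceptibility despite their matching amplicons.

Design parC′ primers from field genomes, then sequence gyrA, parC and parC′ in separate reactions. Given their GyrA change, reject candidates with a Ser80 substitution in either version, and keep only those whose versions are all wild type. Measure MICs before labeling, since this marker is supported by association alone.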